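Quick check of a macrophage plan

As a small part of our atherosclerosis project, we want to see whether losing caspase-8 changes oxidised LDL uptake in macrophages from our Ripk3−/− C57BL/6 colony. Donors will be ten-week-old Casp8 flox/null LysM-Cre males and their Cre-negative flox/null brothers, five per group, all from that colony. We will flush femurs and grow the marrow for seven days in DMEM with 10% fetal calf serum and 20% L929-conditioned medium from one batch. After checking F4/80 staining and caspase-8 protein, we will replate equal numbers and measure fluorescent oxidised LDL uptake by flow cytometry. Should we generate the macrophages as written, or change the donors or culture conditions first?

The first thing to consider is whether your two cultures would go through different selection before the assay. Macrophages that lose caspase-8 can die by necroptosis as they differentiate, leaving survivors enriched for cells that escaped deletion. That would be serious in ordinary mice, but the pathway needs RIPK3, which all your donors lack. There is therefore no good reason to add a necroptosis inhibitor or change the growth factor source, and your caspase-8 protein check will reveal poor deletion.

The animals' earlier history could also matter. Combined germline loss of caspase-8 and RIPK3 causes progressive lymphoproliferative disease, which might alter the marrow. Your deletion is largely myeloid, however, so lymphocytes retain a working allele, and the donors are only ten weeks old. Seven days of differentiation outside the animal further reduces the influence of any systemic differences.

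Using brothers matches sex, background and the null allele. The controls have one functional Casp8 copy, which is normally sufficient and gives a sensible comparison with its loss. LysM-Cre does add Cre and disrupt one Lyz2 copy in the experimental group alone, but neither is likely to shift oxidised LDL uptake enough to justify another cohort for this small study. The shared RIPK3 deficiency means that your result describes caspase-8 loss on that background, which is what you set out to ask.

Finally, L929 medium and serum can influence scavenger receptor expression, but both groups receive the same conditioned batch and culture recipe. F4/80 staining will flag a gross differentiation failure, while equal replating and a per-cell flow readout deal with differences in yield. Five donors per group is reasonable for detecting a substantial effect.

Generate the macrophages as written, with the same donors and culture conditions. I am confident the plan is sound for testing whether caspase-8 loss changes oxidised LDL uptake in your Ripk3−/− macrophages, and the checks you have already included are sufficient.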